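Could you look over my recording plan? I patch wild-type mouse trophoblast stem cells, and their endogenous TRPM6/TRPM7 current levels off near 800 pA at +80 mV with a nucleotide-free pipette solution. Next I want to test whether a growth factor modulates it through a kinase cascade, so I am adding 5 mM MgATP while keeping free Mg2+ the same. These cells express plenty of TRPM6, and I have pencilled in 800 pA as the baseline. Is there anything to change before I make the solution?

Lower the MgATP to 1–2 mM, because 5 mM will probably leave you only about 250 pA. TRPM6/TRPM7 is reported to be insensitive to MgATP when overexpressed, but native TRPM6 merely shifts the IC50 from about 1.5 to 3.2 mM. Keep matching free Mg2+, which is a separate inhibitor, but that will not prevent this loss.

1. Predict the plateau with I = 800 pA / (1 + ([MgATP]/3.2)^1.8), entering MgATP in mM. This gives roughly 710 pA at 1 mM and 560 pA at 2 mM.
2. Try 2 mM, and confirm with a positive control that your cascade works there. The inhibition curve cannot tell you how much ATP the kinases need.
3. Alternate nucleotide-free and 2 mM recordings, reading the current at +80 mV once it has fully developed, around 400 seconds after break-in.
4. Look for a ratio near 0.7. If yours is clearly different, titrate MgATP and fit your own curve.
5. Base the number of cells for the growth factor experiment on the amplitude and variance in the solution you finally choose.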